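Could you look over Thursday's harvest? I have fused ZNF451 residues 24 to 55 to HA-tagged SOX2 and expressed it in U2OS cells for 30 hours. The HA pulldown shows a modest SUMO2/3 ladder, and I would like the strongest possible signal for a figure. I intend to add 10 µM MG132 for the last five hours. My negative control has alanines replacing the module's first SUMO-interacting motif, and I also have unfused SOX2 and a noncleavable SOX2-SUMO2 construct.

Harvest without MG132, because it could weaken your ladder. Blocking the proteasome strands SUMO2/3 on other proteins, which probably starves the module of free SUMO.

Also mutate the second SUMO-interacting motif in your control. With only the first replaced, the module can still work in cells.

Express that double mutant beside the intact fusion, unfused SOX2 and SOX2-SUMO2. Give a spare fusion well 5 µM ML792 for four hours, which should erase real conjugates. Lyse cold with 20 mM N-ethylmaleimide, pull down HA, and probe for HA and SUMO2/3. Divide the SUMO2/3 signal by HA to obtain R, then divide by the R of SOX2-SUMO2 for a rough modified fraction. Multiple SUMOs per molecule will push that estimate upward.

The evidence on MG132 is thin and labs disagree, so test it on the side. Compare vehicle, MG132, cycloheximide (30 µg/mL, begun 30 minutes earlier) and both. If R and free SUMO2/3 drop while total fusion holds, suspect depletion. Bring the inhibitor back only if it clearly improves your signal.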